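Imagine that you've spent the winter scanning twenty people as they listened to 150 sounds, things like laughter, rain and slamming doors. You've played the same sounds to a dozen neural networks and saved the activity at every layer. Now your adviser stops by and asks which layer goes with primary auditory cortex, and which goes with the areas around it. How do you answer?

A best layer comes out of a contest, and your metric sets the rules. Regression reweights units to predict voxels, forgiving irrelevant features. Representational similarity analysis compares pairwise sound dissimilarities without reweighting, penalizing those features. Each can replicate beautifully while crowning a different winner, and bootstrapping one won't warn you.

So run both. Across networks and regions, correlate their chosen depths, then correlate each metric with itself across halves of your listeners. Poor self-agreement means noise. High self-agreement with much lower mutual agreement means the metric matters. Tell your adviser only what survives both, perhaps just that surrounding areas sit deeper.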